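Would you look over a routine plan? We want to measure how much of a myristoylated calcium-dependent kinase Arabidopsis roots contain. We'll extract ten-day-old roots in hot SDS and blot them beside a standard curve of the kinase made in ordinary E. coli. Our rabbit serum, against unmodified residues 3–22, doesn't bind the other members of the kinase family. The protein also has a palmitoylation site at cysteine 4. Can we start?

Cross-reaction is the obvious fear with such a large family, but your serum's specificity covers that.

I'm more concerned that you will calibrate on one form of a molecule and measure another. Recognition depends on local details, so a variant can be abundant and still escape detection. People tracing Listeria meet this when a PCR works on their reference isolate but rejects almost identical isolates that lack the marker gene.

Your reference is the bacterial kinase, which has no lipid, whereas the root kinase carries lipid right by the serum's binding region. If that hinders binding, a beautifully linear curve will give you far too low an amount.

I would hold off, because serum against an unmodified N-terminal peptide can be nearly blind to myristoylated protein after SDS, even when Gly2 was left out of the immunogen. That rests on one antiserum outside plants, so for yours it is a suspicion. Make the kinase with and without N-myristoyltransferase, and confirm the 210 Da increase. Blot dilutions of both, dividing serum signal by total-protein stain. Similar ratios would clear myristate. Since palmitate might also interfere, compare C-terminally tagged wild type and cysteine mutants in plant cells, with and without a Gly2-to-alanine change. If either lipid weakens detection, quantify your roots with an antibody against a distant epitope.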